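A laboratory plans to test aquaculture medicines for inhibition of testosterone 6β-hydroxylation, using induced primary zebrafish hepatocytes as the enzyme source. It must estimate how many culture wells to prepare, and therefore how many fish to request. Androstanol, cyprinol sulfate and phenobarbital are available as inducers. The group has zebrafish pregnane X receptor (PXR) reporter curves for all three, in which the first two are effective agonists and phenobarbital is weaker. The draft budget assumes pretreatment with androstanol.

The number of wells depends on the induced activity, so begin with how that activity arises.

An inducer activates a receptor, which drives enzyme synthesis until the response saturates. At concentration C, with half-maximal concentration EC50 and Hill slope n:

A = baseline + (maximum − baseline) × C^n/(EC50^n + C^n).

Reporter cells and hepatocytes share the receptor, so they respond over roughly similar concentrations. The maximum also depends on the cell, and need not transfer. Hepatocytes may clear steroids and bile salts faster, although that explanation is untested. Provisionally expect little from cyprinol sulfate, and about twice as much activity from millimolar phenobarbital as from androstanol, even though fish lack the constitutive androstane receptor.

If the project needs total activity T in pmol/min, each well supplies p mg of protein, and A is in pmol/min/mg, then:

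wells = T/(A × p).

Choosing androstanol could therefore roughly double the fish required. The evidence is limited, so obtain A from a pilot.

1. Expose hepatocytes for 48 hours alongside vehicle controls. Bracket 20 μM for androstanol and the reporter EC50 for cyprinol sulfate. Take phenobarbital to about 3 mM, checking viability, because its EC50 is near 1 mM.
2. Fit each curve, and compare EC50 and maximum separately with the reporter values.
3. Measure ethoxyresorufin O-deethylase, a marker of the aryl hydrocarbon receptor. If it stays flat while hydroxylation rises at PXR-activating concentrations, PXR is the likely route.
4. Quantify the 6β product separately, and cross-check with flurbiprofen 4-hydroxylation, since rankings depend on the substrate.
5. If a good reporter agonist disappoints, measure how much remains in the medium or replenish it.

Finally, calculate the wells from the activity measured at the best tolerated dose, and divide by your usual yield of wells per fish.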